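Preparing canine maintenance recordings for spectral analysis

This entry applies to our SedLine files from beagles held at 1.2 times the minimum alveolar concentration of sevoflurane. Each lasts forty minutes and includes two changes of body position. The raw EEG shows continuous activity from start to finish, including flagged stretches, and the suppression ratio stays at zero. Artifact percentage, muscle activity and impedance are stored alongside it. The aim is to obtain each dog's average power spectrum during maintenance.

Use ordinary artifact rejection for these files. Rejection becomes risky when anesthesia is deep enough to flatten the EEG, because SedLine sometimes flags heavy suppression in motionless dogs. It does so inconsistently across anesthetics, so even a low artifact value cannot settle the matter. Here the raw activity is continuous throughout and the suppression ratio agrees. There are no suppressed periods for a filter to remove.

1. Align the waveform, monitor trends and handling log. A shared clock ensures that each flag is applied to the right stretch of EEG.

2. Divide the recording into equal epochs, using the same length for all dogs. This gives every spectrum the same frequency resolution.

3. Fix the artifact cutoff before looking at the spectra, and exclude epochs above it. Choosing it in advance stops the desired result from influencing which data survive.

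4. Remove any remaining epochs with repositioning, bursts of muscle activity or poor impedance. Cable movement can add slow waves, and muscle adds fast activity, so either can distort the spectrum.

5. Look over a sample of the retained epochs. Automatic detection can miss contamination, and a short visual check will also catch timing errors.

6. Compute a power spectrum for each retained epoch with identical settings, then average within each dog. Calculate any group mean from those individual averages, so that dogs with cleaner recordings do not receive extra weight.

7. Record the loss for each dog as 100 × excluded time / recorded time. Readers need to know how much signal supports each estimate.

8. Report the cleaned spectra as the main result, stating the cutoff and that the EEG was continuous. That statement documents why routine exclusion was appropriate, and no recovery of flagged epochs is needed.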